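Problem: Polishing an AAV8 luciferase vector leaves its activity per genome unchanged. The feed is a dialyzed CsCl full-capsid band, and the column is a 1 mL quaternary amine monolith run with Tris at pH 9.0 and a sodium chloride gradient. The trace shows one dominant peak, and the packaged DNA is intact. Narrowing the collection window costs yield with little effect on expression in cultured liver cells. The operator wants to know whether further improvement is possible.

The most important correction is to run the gradient with 10 mM MgCl₂. Certain full capsids expose the negatively charged VP1-unique region (VP1u) and appear to be less potent. They pass through CsCl purification with the rest. Without magnesium they overlap the main peak too extensively for trimming to work, but at 10 mM they elute separately. The customary 2 mM has not been verified for AAV8.

1. Prepare A as 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose, and 0.001% poloxamer 188. Prepare B with the same ingredients plus 1 M NaCl.
2. Lower the feed's conductivity by diluting it in magnesium-free A. Use complete A for equilibration and washing.
3. Apply a linear gradient to roughly 250 mM NaCl, then strip. Residual empties should emerge first, followed by the main full peak and the late peak.
4. If resolution is poor, or you change columns, try 2, 5, and 10 mM magnesium at small scale.
5. Pool the main full peak by position. A260/A280 alone is unreliable because the late peak can hold both empty and full particles.
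6. Neutralize without delay, since days in alkaline buffer make normal capsids elute later too.
7. Reinject each fraction to confirm that it returns at the same conductivity.
8. Probe intact particles with a VP1u-specific antibody, including capsids heated at 60°C for 15 minutes as the positive control. Late elution does not establish deamidation, which is only slightly higher in these particles.
9. Measure transduction at several matched genome doses.

The expected improvement is 1/[1 − f(1 − r)], where f is the late share of genomes and r is its relative potency, assuming activities add. If about a sixth is late, the ceiling is about 1.2-fold. Support for the potency deficit is limited, and either exposure or deamidation could cause it, so let step 9 decide whether the cut is worthwhile.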